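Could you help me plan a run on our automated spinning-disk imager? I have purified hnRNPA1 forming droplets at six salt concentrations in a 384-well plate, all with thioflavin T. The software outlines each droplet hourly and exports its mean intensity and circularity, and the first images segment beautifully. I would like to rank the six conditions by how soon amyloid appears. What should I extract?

Rank them by the half-time of whole-well fluorescence, recorded on a plate reader from mixing. Your imager's two outputs can both stay flat while amyloid forms. Droplets light up with thioflavin T from the outset, probably because they are viscous, and need not brighten or deform later. Leave droplet brightening out of your criteria entirely.

Seal a fresh plate containing 15 µM dye, keep temperature and agitation uniform, and read every 15 minutes at 440 nm excitation and 485 nm emission. Subtract dye blanks at each salt concentration. For wells that climb beyond control drift, find when the signal lies midway between its fresh value and its plateau. Extend unfinished curves, list flat ones as no conversion detected, and repeat with independent preparations.

Accept a rise as conversion when negative-stain electron microscopy shows unbranched fibrils that the fresh sample lacked.

Keep the images as a record of morphology. Evidence for unchanged brightness is limited and your droplets may brighten, but check them against the whole-well curves before timing anything with them.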